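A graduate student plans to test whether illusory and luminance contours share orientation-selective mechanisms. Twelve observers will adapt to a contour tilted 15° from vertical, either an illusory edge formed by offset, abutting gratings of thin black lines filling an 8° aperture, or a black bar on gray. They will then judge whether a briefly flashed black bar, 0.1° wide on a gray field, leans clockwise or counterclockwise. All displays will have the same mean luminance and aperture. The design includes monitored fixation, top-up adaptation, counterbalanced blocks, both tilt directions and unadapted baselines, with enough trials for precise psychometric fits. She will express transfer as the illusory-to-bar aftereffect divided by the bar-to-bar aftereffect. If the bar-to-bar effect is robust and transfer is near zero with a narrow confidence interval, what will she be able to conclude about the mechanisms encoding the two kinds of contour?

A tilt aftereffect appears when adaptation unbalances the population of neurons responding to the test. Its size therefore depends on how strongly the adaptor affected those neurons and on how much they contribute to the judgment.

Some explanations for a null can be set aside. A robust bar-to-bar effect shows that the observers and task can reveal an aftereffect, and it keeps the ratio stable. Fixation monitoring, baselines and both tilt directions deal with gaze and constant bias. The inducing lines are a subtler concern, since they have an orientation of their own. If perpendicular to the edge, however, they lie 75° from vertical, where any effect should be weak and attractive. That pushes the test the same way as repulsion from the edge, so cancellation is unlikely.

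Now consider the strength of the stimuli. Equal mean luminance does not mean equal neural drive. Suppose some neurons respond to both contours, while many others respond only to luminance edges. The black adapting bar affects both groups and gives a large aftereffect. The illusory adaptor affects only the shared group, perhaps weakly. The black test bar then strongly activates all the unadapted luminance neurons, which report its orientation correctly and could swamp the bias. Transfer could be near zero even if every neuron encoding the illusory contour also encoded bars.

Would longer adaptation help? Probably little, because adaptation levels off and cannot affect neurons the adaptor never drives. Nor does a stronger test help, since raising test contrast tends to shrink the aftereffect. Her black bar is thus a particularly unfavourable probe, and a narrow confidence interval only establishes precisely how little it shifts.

The bar's contrast is at least the same in both conditions, but what about its resemblance to the adapting display? One condition goes from gray to gray, while the other goes from dense lines to gray. She has changed the background along with the kind of contour. Aftereffects often weaken when the test differs from the adaptor, and there is no guarantee that this applies only to the feature being judged. Losing the lines might itself suppress transfer, however carefully mean luminance is matched, and dividing by the bar-to-bar effect cannot correct for that.

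Her null would therefore leave the question of shared mechanisms open. She should keep the same black bar and also present it among continuous lines like the inducers, without their offsets. With a separate unadapted baseline for each background, she can compare the lined and gray aftereffects directly within observers. Fitted slopes will help show whether the lines merely make the bar harder to judge. If transfer appears on the matched background, the plain test field was concealing an interaction between the two contours.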